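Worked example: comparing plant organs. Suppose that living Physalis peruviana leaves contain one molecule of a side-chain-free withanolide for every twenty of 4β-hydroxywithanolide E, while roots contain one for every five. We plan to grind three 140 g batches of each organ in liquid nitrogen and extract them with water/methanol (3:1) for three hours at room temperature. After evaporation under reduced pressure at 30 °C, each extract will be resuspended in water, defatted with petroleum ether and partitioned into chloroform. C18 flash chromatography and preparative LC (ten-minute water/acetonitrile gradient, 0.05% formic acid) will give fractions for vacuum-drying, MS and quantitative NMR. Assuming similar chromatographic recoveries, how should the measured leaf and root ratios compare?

I start from true ratios of 0.05 in leaves and 0.20 in roots. Because each is measured within one extract, differences in water content and overall yield cancel. Unequal partitioning of the two compounds would bias both ratios by a similar factor, largely preserving the comparison.

What would not cancel is conversion of the parent into the truncated compound, since that inflates the smaller ratio more. Converting 1% in both organs would give about 0.061 and 0.21, still a 3.5-fold difference. Erasing the difference would take about 12% conversion in leaves alone. Losing the side chain means breaking the carbon–carbon bond of the 17,20-diol, which ordinarily calls for an oxidant such as periodate. Aqueous methanol, evaporation at 30 °C and brief exposure to 0.05% formic acid provide no comparable chemistry, so I expect negligible cleavage.

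I also consider that leaves and roots bring different enzymes, and 25% methanol will not inactivate them all. However, grinding dilutes the cofactors that a side-chain-cleaving oxygenase would need, and its NADPH supply would soon fail. Substantial, organ-specific cleavage is therefore possible in principle but unlikely. Quantitative NMR counts molecules once integrals are corrected for proton number, so different MS responses do not matter.

I expect measured molar ratios near 1:20 in leaves and 1:5 in roots, making the root ratio about four times higher. That describes relative composition, and does not by itself show that roots contain more of the truncated compound per gram.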